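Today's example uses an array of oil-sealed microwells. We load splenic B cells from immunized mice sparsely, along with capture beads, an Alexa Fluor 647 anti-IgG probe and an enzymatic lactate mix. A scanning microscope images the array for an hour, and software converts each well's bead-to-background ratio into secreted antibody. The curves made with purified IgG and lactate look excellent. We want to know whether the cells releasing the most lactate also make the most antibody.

Notice that a live cell shares its sealed well with both the dye and the lactate reagents. In droplets, that combination lets some B cells destroy Alexa Fluor 647, apparently by oxidation, and wells deserve the same suspicion. Your standards contain no cells, so they cannot reveal it, and a ratio can hide it because bead and background dim together.

Load two arrays from the same cells, one with the mix and one without, including your most activated sample. Record whole-well intensity every ten minutes, using empty wells to judge photobleaching. For each occupied well, subtract the lowest later intensity from the first, divide by the first, and multiply by 100. Flag losses exceeding the median plus three standard deviations of occupied wells without mix.

Only then calculate secretion. Flagged cells have unmeasurable IgG, which you must never enter as zero. They may number from a tenth to over half, so report their share for each condition. Dropping them tilts your sample toward low lactate producers. If they are common, take population IgG figures from the array without mix.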